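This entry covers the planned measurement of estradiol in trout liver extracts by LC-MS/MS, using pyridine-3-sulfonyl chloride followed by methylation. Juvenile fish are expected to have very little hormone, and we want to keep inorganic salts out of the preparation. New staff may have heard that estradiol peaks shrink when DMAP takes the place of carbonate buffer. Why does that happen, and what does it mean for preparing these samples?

Most people would first try DMAP anyway, since it is a familiar catalyst, and trust an isotopic internal standard to cover any shortfall. With estradiol standards, that costs more than half the signal with this reagent and about a third with dansyl chloride. The internal standard corrects the concentration but cannot restore sensitivity. Quinuclidine in acetonitrile roughly matches the buffer.

The cause is unknown. Quinuclidine is a stronger base than DMAP in water and may deprotonate the phenol better, or DMAP may tie up reagent or suppress ionization. Leaving aqueous buffer also changes the solvent, which could contribute to differences from carbonate.

1. Dry the extract with its isotopic internal standard, so that both are derivatized together.
2. Add 20 µL of pyridine-3-sulfonyl chloride at 2 mg/mL in acetonitrile to label the phenol.
3. Add 20 µL of quinuclidine at 1 mg/mL in acetonitrile. This choice matters most for signal. Save DMAP for the aryl fluoride MPDNP-F, where it is slightly better.
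4. Heat at 60 °C for 15 minutes and evaporate. These conditions work for standards, though they may not be optimal.
5. Add 500 µL of 20% (v/v) methyl iodide in acetonitrile and heat at 80 °C for 30 minutes to give the derivative a permanent charge. Dry under nitrogen at 40 °C.
6. Dissolve in 40 µL of mobile phase and inject 10 µL.
7. Before using study samples, derivatize equal portions of spiked liver extract with quinuclidine and with carbonate, because the match with this reagent is known for standards. Compare absolute areas, since ratios hide losses.
8. If quinuclidine falls short, try more base or longer heating first, then look for ion suppression by post-column infusion.

Adopt quinuclidine for the trout samples once its areas are comparable to the buffer's.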